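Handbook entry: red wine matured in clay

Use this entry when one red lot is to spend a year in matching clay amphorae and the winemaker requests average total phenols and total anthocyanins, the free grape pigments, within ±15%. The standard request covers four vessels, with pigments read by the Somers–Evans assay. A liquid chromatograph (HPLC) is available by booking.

1. Postpone fixing the vessel count. In low-anthocyanin Touriga Franca aged twelve months in new French oak, Somers–Evans anthocyanins vary by 30–50% between barrels (CV, standard deviation over mean), about tenfold more than phenols. Similar behavior in clay would demand dozens of amphorae.
2. Near final age, draw twice from six amphorae. Assay in triplicate, putting paired draws on separate days to expose inconsistent technique.
3. Run HPLC on those samples too, because it can give 3–10% in other barrel-aged reds.
4. Keep Somers–Evans if its CV is about 10% or less, since five vessels then suffice. Otherwise, if draws differ as much as vessels, correct the technique and repeat. If draws agree and only Somers–Evans scatters, try HPLC first.
5. Solve n = (t × CV/15)², with 95% Student's t at n − 1 degrees of freedom. Use the most variable required measure so that both meet the target.

A trainee asks, "Can we count on HPLC to bring the number down?"

No. Why it gives tighter figures elsewhere is unexplained, and amphorae could truly differ. Book it for the six, and sample more vessels if both assays scatter.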